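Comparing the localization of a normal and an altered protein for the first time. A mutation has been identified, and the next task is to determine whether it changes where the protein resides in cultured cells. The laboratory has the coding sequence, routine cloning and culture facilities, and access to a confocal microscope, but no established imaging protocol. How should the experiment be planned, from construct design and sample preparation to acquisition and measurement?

I would compare matched fluorescent fusions at low expression in a flat, adherent line such as U2OS. Fuse the normal sequence to monomeric EGFP (A206K) through a short flexible linker, introduce the mutation, and sequence both. Avoid ends carrying targeting signals, and test both ends if unsure. Check that the normal fusion matches endogenous staining or published localization, and that both run full length on a blot.

Seed cells on No. 1.5 coverslips and transfect 100 to 250 ng per well of a 24-well plate, including GFP-only and untransfected controls. After 24 hours, fix in 4% formaldehyde for 15 minutes, permeabilize in 0.1% Triton X-100, and stain with DAPI and a marker for the expected compartment. Look at some live cells too, since fixation can shift proteins.

Use a 60x or 63x oil objective, a pinhole of one Airy unit, roughly 100 nm pixels and sequential channels. Avoid saturation, keep settings identical, and choose fields using DAPI with the samples coded.

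In Fiji, subtract background and measure the ratio of compartment to cytoplasmic intensity, drawing masks from the marker. Analyze 30 to 50 cells per construct in each of three independent transfections, and run statistics on the experiment means. Plot each ratio against cell brightness, since a real difference should persist at matched expression. Even then, a shared tag can sometimes make only the mutant accumulate, perhaps by sticking to itself where the protein concentrates. So confirm any shift by retagging both versions with a small epitope or an unrelated monomeric fluorescent protein, ideally at native expression in a knock-in.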